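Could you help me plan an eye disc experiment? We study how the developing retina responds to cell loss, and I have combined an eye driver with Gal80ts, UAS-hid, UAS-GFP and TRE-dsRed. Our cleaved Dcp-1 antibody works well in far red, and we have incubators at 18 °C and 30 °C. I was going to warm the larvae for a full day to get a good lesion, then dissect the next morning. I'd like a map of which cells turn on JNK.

I would shorten the induction and sample several recovery times, even though the lesion will be smaller. A transcriptional reporter becomes visible hours after caspases activate, and it fades in cells that are far into apoptosis. By your proposed dissection, many dying cells could be dark or already cleared, leaving a map that credits the whole response to survivors.

1. Grow the larvae at 18 °C, alongside controls that carry everything except UAS-hid.
2. Give both groups 6 h at 30 °C, then move them back to 18 °C. If your driver produces hardly any caspase staining, try 12 h, which is also a reasonable pulse for eye discs.
3. Fix batches after 0, 6, 12 and 24 h of recovery. Expect little dsRed at first, the best signal at around 6 h, and little left after a day. Don't rely on the first batch alone, because it can show active caspase before much reporter has formed.
4. Stain for cleaved Dcp-1 and image everything at the same settings, comparing each batch with its shifted control.
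5. Pick the schedule at which dsRed is clearest in Dcp-1-positive cells. This is the choice your map depends on most. Where caspase is present but dsRed matches the control, allow more recovery first. Where killing is heavy and only survivors glow, cut the pulse before deciding that dying cells lack JNK activity.
6. Score GFP independently of Dcp-1. GFP persists through recovery and shows where the driver was active. Some cells survive hid expression, so a red survivor in that domain could be reacting to its own Hid and does not prove a signal from dying neighbors.

The support for these timings is qualitative and covers few schedules, so trust your own series over my estimates. If you later stain for phospho-JNK, work out its timing afresh.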